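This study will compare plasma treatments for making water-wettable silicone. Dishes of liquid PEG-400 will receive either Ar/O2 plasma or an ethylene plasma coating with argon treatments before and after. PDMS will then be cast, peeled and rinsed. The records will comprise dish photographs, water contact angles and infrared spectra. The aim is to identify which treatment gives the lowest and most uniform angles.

Liquid depth will be controlled before treatments are compared. Complete coverage is insufficient, because layers deeper than about 50 μm can leave bare silicone under either treatment and conceal any difference. The wrinkled skin probably needs the floor's support.

Dishes will be activated with Ar/O2, weighed, flooded with 0.1 g/cm² of PEG and drained under vacuum, facing downward at 35°, initially for 60 minutes. After reweighing, depth in micrometres will be calculated as 8.9 times the residue in mg/cm². Drainage will be adjusted to give 20–30 μm. Liquid on the walls will be noted because it inflates this figure.

Skins will be scored before casting as closed and matte, partly cloudy, or clear. Angles from several positions will be summarised by mean and range, with the dish as the replicate. Bands near 2860 and 3100–3650 cm⁻¹ will indicate PEG transfer. Readings near 115° will be reported and will prompt a depth review before any plasma adjustment.

Because support for this window is narrow, a preliminary depth series will check it in our equipment.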